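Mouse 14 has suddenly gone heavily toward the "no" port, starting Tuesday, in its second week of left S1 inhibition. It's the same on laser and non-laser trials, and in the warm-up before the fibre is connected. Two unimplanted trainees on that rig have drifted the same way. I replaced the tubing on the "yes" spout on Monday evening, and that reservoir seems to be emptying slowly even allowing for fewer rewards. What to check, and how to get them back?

The "yes" spout is almost certainly underdelivering since Monday's tubing change. The slow reservoir and the two unimplanted mice point to the rig, and the animals are sensibly choosing the side that pays.

Trigger 100 rewards at each port and weigh the output, taking 1 mg as 1 µl. If "yes" is short, flush out trapped air first, then look for a kink or tubing badly seated in a pinch valve. Next check that the bore and length match the old line, and that the reservoir is vented and at its usual height. If flow stays low, clean or swap the valve. If volumes match, check that the spout hasn't moved and its sensor registers every response. Recalibrate both sides to within about 10%.

Weigh all three mice today and top up their water as needed. Once the line works, give several free rewards at "yes", then run easy trials with the laser off, repeating trials after errors. If the bias persists, use about 70% "yes" trials or short forced blocks, tapering promptly so you don't reverse it. Expect recovery over a few sessions.

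Resume inhibition once Mouse 14 has had two or three sessions at its old baseline, and exclude that rig's sessions from Tuesday until recovery. A quick weighed delivery after every plumbing change will catch this next time.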